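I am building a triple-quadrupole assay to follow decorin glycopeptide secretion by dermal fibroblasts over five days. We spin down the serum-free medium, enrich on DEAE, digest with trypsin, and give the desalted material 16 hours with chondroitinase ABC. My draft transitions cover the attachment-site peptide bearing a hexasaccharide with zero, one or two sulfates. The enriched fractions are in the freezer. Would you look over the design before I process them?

Add a nuclease digestion ahead of the chondroitinase, and add transitions for longer remnants. DEAE concentrates DNA and RNA from the medium, and these can slow the lyase until octasaccharides outnumber hexasaccharides, even after 16 hours. Your instrument would never record them. Because older cultures may release more nucleic acid, the loss could resemble falling secretion.

Give each desalted fraction two hours with benzonase at 37 °C (50 mM Tris-HCl, pH 8.0, 2 mM MgCl2, 1 mM CaCl2). Inactivate it by heating, remove the fragments by ultrafiltration, and then start the lyase.

For each existing precursor of charge z, add targets 379.1115n/z higher in m/z, with n from one to four. Allow further sulfates at 79.9568/z each, and adjust any product ions that retain the glycan. Drop unneeded targets once you have verified spectra.

First split a day-five fraction and process it with and without benzonase, since the effect has been little tested across cell types or with trypsin. Total the signal for each remnant length, and proceed when hexasaccharides clearly dominate the treated half.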